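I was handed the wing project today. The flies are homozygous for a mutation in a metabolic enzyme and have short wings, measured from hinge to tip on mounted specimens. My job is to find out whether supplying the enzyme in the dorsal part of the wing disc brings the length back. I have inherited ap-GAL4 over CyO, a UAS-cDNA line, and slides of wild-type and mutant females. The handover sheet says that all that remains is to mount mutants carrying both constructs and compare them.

What catches my eye is that ap-GAL4 is an insertion in apterous and is itself a mutant allele of that gene. Wings need apterous to grow. One good copy usually suffices, but I cannot assume so in a disc already short of an enzyme.

If the driver shortens these wings further, a working cDNA might only bring them level with the mutant slides, and I would wrongly record a failure. I therefore need a cross that gives mutants with one ap-GAL4 copy and no cDNA (D). I will rear them alongside wild types (W) and mutants with that same driver chromosome plus one cDNA copy (R), and mount only females without balancers.

My estimate will be the difference in means, R − D, with its confidence interval, and my fraction rescued will be (R − D)/(W − D). A partial gain might only correct what the driver added.

Fresh plain mutants will show whether the driver matters here at all, and UAS-only mutants will cover leak. If length recovers, I will try an independent wing driver.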